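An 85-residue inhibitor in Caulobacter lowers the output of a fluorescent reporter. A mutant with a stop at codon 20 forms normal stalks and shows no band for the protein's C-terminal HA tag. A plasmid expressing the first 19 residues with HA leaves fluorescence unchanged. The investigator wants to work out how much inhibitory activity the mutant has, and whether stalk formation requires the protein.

The assayed fusion has 28 residues, whereas the mutant's peptide has 19 and is invisible on the blot. Those nine extra residues could destroy activity. Evidence for this is limited, so measure the untagged allele's normalized signal, M, alongside an empty control.

Let a matched allele making no peptide give N, and wild type give W. Full activity lowers fluorescence by N − W. Retaining a fraction f gives M = N − f(N − W), so f = (N − M)/(N − W).

If f approaches one, inhibition survives. Judge the stalk requirement in the peptide-free strain.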